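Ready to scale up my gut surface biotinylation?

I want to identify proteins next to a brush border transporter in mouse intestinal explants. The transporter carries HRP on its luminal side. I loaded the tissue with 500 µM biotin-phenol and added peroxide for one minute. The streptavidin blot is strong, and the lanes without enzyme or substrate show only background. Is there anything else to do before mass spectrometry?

Best answer: Image biotin and transporter together through the whole tissue depth. Your conditions can put the strongest label on basement membrane micrometres away, probably because surplus radicals saturate nearby targets and keep diffusing. Both controls would still be clean, since distant labelling also needs enzyme and substrate.

Try 50, 40, 20 and 10 µM with timing fixed, or quench at 15 seconds. Keep a condition where detectable biotin coincides with the transporter. These starting values rest on limited fly imaging, so trust your own images, and titrate again for each new compartment or preparation.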